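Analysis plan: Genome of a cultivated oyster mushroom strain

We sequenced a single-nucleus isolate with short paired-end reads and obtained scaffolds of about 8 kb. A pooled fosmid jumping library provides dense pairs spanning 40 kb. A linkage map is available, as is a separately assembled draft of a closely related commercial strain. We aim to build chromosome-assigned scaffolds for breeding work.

The jumps are five times the scaffold length, with nothing in between. Applied directly, they would bypass neighbors and risk overlapping, gap-filled chains. We will therefore first align the commercial draft, after checking collinearity with the map. Scaffolds uniquely anchored in succession on one draft scaffold will be joined, given two supporting observations. The draft will contribute order, orientation and estimated gaps, but no nucleotides. Fosmid links and map placement will follow. Because this approach is not established at this scale, we will check the final span for excess over the expected genome size.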